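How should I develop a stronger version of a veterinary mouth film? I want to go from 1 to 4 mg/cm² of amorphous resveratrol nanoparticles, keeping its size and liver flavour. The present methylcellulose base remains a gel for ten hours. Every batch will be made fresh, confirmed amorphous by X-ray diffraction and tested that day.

Best answer: Crystallization in storage is the usual fear, but same-day testing removes it.

You are, however, concentrating a poorly soluble substance, and these can become less available as their amount grows. Plant flavonols can inhibit bacteria at moderate doses and fail at higher ones, possibly by aggregating. Your wet gel could similarly strand resveratrol, making the "stronger" film weaker.

That's only a suspicion for your drug. With amorphous curcumin particles in a long-lasting cellulose-based gel, though, extra loading can lower the actual mass released, probably through internal precipitation. Faster-disintegrating starch fixes that, whereas plasticizer swaps and additives that improve light films don't. Cast 1, 2 and 4 mg/cm² in both your base and hydroxypropyl starch. Measure disintegration and four-hour release in ample medium, and change matrix if your base yields fewer milligrams as loading climbs.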